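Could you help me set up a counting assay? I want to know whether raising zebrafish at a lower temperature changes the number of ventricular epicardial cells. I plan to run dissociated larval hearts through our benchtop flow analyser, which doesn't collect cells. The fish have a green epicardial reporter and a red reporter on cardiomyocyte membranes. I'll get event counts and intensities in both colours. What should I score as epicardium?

Start with confocal images of intact hearts from both temperatures at your assay stage, and locate any red-bearing epicardial cells. Some ventricular epicardium is faintly red in four-day tcf21:NLS-EGFP; myl7:mCherry-CAAX fish, so scoring only pure green events misses it and probably overweights the outflow tract.

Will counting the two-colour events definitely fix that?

No. Their purity isn't established, your line and conditions may differ, and whole-heart counts still include outflow tract. But if your images show red in ventricular epicardium, score live double-positive singlets along with the green ones.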